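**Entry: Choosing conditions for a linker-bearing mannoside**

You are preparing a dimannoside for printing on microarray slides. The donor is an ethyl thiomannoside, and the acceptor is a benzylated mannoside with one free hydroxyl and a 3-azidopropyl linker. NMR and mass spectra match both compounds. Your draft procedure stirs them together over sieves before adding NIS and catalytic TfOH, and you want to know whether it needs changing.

**Diagnosis.** The procedure can stand. Linkers become a concern when they contain something a thiophilic promoter can attack, notably a thioester such as S-acetyl. Premixing can then give very little product, and the remedy is to consume the promoter with the donor before introducing the acceptor. Your linker ends in an azide, which tolerates NIS/TfOH, as do the benzyl ethers. The acceptor has no sulfur to compete with the donor.

**Action.** Combine the acceptor with about 1.2 equivalents of donor in dry dichloromethane, and stir over activated 4 Å sieves for 30 minutes. Cool to the usual temperature for your donor, then add a slight excess of NIS followed by catalytic TfOH. Follow the reaction by TLC. Neutralize with an amine, filter, wash with aqueous thiosulfate and purify. Confirm the dimannoside by mass and NMR.

**If the yield is low.** Look for the ordinary causes, including wet solvent, old NIS or a temperature too low for activation. Nothing about this linker calls for a separate donor activation step.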